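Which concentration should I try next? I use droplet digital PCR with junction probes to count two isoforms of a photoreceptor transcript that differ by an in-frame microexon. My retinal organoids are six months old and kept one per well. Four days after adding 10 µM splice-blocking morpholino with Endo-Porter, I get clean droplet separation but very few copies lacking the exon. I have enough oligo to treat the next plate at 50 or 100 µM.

Stay at 10 µM and let that plate run for a month. Your counts may be accurate, but skipping in mature organoids can accumulate for weeks, so a useful oligo can look poor on day four. Higher concentrations may improve the early number, but toxicity starts rising around 25 µM.

Assign wells to a single dose or four weekly doses, with a control oligo on each schedule. Collect at least three wells per group on days 7, 14, 21 and 28. Log every feed, since it removes free oligo, and test the spent medium for lactate dehydrogenase.

Using Poisson-corrected copy concentrations, divide skipped by the sum of skipped and full-length, then multiply by 100. Compare with controls of the same age, because inclusion shifts naturally during development.

As a planning guide, one dose might approach a third by day 28, and weekly dosing might pass half. Support for those figures is narrow, and your exon may differ. If day 28 gives your highest value, you will need later wells to find the peak.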